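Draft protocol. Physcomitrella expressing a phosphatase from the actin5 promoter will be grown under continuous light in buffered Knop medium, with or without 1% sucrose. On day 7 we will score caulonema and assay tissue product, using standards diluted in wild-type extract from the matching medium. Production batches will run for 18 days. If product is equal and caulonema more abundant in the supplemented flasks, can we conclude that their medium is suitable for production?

Comments. Assay interference from the different extracts is the obvious objection, but the matched standards deal with it.

The weakness is that two substitutes, an early reading and a growth form, are being used to approve a late harvest. Treatments that agree at first can separate afterwards, and cells that look similar need not produce alike.

Here, a tie on day 7 is just what a damaging medium could give. With 1% sucrose, actin5-driven product can keep pace for a week and then vanish by day 18. Caulonema offers no reassurance, since sugar and auxin both induce it while having opposite effects on product. The loss is unexplained and known from a single line, but your result would establish only equality at one week, and might commit you to nearly empty batches.

Make sugar-free medium the default and revise as follows.

1. Inoculate at about 100 mg dry weight per litre in Knop with microelements and 1 g/L MES at pH 5.5.
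2. Compare untreated cultures with cultures given 10 µM 1-naphthaleneacetic acid, using at least three flasks each.
3. Measure biomass, nitrate and product on days 7, 11, 15 and 18. If you retain the sucrose group, keep its sugar-free control running throughout.
4. Choose the medium and harvest day by product per gram multiplied by harvested fresh weight.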